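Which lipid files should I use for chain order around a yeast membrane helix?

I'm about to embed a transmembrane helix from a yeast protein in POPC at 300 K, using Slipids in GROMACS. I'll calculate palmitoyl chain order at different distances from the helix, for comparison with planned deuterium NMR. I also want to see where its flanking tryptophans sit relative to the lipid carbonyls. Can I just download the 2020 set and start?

Download the original POPC set for this. The palmitoyl chain is sn-1, so both your measurements involve the update's weak spots. In pure POPC at 300 K, the 2020 set gives better headgroup and glycerol order, but sn-1 order gets worse, false splitting appears at its C2 and C3, and the esters end up equally deep. You could mistake an existing lipid error for something your helix does. Checking area per lipid won't help, as the versions agree on it.

Run with both cutoffs at 1.4 nm, plus Verlet lists, PME and dispersion corrections. Include a helix-free control of about 200 ns and compare its per-hydrogen order with NMR at your temperature. The mean absolute sn-1 error should be around 0.01, and 0.03 signals trouble.

The trade-off is known for plain bilayers, and how it carries over to lipids touching a peptide isn't settled. If you claim that a tryptophan prefers one carbonyl, repeat that run with both sets. Mention the original's weaker headgroup and glycerol order when you write up, and use it for your main simulations.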